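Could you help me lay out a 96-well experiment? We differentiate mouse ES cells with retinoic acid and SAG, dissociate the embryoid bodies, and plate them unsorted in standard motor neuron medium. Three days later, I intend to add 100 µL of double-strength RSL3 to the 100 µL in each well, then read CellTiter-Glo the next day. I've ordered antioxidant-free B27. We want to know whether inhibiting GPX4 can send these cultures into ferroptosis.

Look for β-mercaptoethanol (BME) in your recipe first. It protects cultures like yours from RSL3 even when the B27 lacks antioxidants, so living cells would not demonstrate intrinsic resistance. Your planned addition would leave half the BME behind even if the drug solution had none. The effect varies between laboratories, so build a comparison into your first run.

1. Grow and differentiate the cells with BME as usual. Plate a single batch for both arms, with replicate wells for every condition.

2. Make two treatment media with antioxidant-free B27, one with your normal BME concentration and one with none.

3. In each medium, prepare RSL3 at final strength in twofold steps from 2 µM to below 1 nM. That takes thirteen concentrations. Keep the low end, because roughly 10 nM halves viability without BME. Match DMSO throughout.

4. Give each medium its own vehicle wells, cell-free blanks and wells with RSL3 plus 1 µM ferrostatin-1.

5. Remove all the old medium in both arms, a few wells at a time to prevent drying, and gently add the treatments.

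6. Read after 24 hours. Calculate viability as (treated − blank) / (vehicle − blank), using controls from the same medium.

7. Compare the two sets of vehicle wells. If withdrawal alone harms the cells, report that with both curves.

Always quote sensitivity with the medium used. This experiment tells you whether BME matters and leaves the reason open. If it happens to work by supplying cysteine, cells deprived of it could be unusually sensitive, so don't present the BME-free value as their normal sensitivity.

If neither arm dies, look for leftover antioxidants and try your RSL3 on a line known to be sensitive. If both show the same killing curve, stay with your usual medium. If BME weakens killing and ferrostatin-1 rescues the BME-free arm, leave BME out of treatment from then on.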